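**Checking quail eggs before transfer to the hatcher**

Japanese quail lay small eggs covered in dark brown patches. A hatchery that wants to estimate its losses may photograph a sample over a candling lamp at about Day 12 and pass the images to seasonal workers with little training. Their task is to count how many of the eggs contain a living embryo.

Teach workers to inspect the line where the bright air space meets the contents at the blunt end. A clean line suggests a living embryo. A smeared line suggests infertility or breakdown after death. Searching for vessels or blood rings is less dependable, because shell patches can mask both and make healthy eggs seem lifeless.

This cue rests on limited evidence from another species. Use photographs of quail eggs with known outcomes to check whether, and from what age, it works, and have a skilled candler confirm every rejection.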